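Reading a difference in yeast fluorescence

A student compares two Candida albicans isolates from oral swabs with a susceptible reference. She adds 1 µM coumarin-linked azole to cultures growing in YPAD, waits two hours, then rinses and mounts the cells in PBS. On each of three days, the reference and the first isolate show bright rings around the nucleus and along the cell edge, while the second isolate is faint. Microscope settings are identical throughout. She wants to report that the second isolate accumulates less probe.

Her reading is sound. Faint cells are misleading when this kind of probe has been supplied in PBS, with or without glucose, because susceptible cells can then remain unlabeled as well. Her cultures met the probe while growing in rich medium, and buffer was used only afterward. The reference also shows the expected endoplasmic reticulum pattern in every run, demonstrating that loading worked. Her low dose and two-hour exposure are the usual starting conditions, chosen to limit the extra uptake that prolonged drug action can cause.

She can therefore quantify the images in the normal way. For each field, she outlines the cells, measures their mean intensity, and subtracts the mean of a cell-free area. She averages the fields for each day, then reports the mean and spread of the three daily values for each strain.

The resulting claim concerns accumulation. Attributing the difference to pumps would call for a separate rhodamine 6G efflux assay, and describing the faint isolate as resistant would require a minimum inhibitory concentration.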